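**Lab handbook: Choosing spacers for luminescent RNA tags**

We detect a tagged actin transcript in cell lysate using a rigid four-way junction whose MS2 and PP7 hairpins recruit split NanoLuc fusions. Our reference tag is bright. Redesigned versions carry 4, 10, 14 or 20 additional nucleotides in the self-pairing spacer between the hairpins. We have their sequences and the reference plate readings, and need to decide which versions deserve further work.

Rank the designs by rotation, calculated from added base pairs, and consider distance second. Choosing by length fails because misaligned reporter halves can stay dark even on flexible linkers, while aligned halves farther apart still give some light.

1. **Fold each whole tag and count the pairs added relative to the reference.** A self-pairing spacer provides both strands, so expect 2, 5, 7 and 10 pairs here. Counting nucleotides as pairs doubles the estimates and can reverse the ranking. Never halve a length already expressed in pairs.

2. **Allow 33 degrees and 0.28 nm per pair.** Our candidates turn about 66, 165, 231 and 330 degrees and extend about 0.6, 1.4, 2.0 and 2.8 nm. Junction geometry makes these approximate.

3. **Avoid half turns.** Expect the 10-nucleotide addition to read near background and the 20-nucleotide addition to recover partly, because it brings the halves back into line.

4. **Measure a series covering at least 20 added nucleotides.** Include 8 and 18, since the trough and rebound can come earlier than calculated. Distance alone cannot explain a rebound.

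5. **Try both hairpin orders before altering stems or linkers.** Order can decide whether there is any signal. Expect little from stem changes and only modest gains from longer linkers.

6. **Rescreen neighboring spacers after changing the reporter.** Bulkier fusions may need slightly more room.

7. **Report fold change over reporter without RNA.** Use low-affinity SmBiT to limit background. Single hairpins and a binding-defective mutant should stay dark, confirming that light needs both sites. Include a flexible tag as a benchmark.

8. **Titrate the RNA and compare matched amounts.** Excess RNA lowers signal by placing the halves on separate molecules.

This model is inferred from luminescence and modeling in one scaffold family. Recount pairs for new scaffolds, check dark tags for misfolding, and expect no periodicity from unstructured spacers.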